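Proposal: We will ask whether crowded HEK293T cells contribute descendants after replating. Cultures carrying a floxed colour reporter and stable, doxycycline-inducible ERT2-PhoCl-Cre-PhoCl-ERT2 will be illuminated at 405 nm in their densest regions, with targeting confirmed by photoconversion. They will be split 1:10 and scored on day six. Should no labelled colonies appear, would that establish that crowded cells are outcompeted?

Review: The argument treats a missing label as a missing cell, yet making that label requires two cleavages within one protein. If each is only partly efficient, fully liberated molecules may be rare while evidence of illumination is abundant.

Here, either remaining ERT2 can hold Cre in the cytoplasm. In stable, inducible HEK293T cells, the proposed layout can photoconvert with no detectable reporter switching. Whether this reflects the double requirement is unresolved, as the failing construct also lacks the first 16 residues of Cre. Thriving descendants could thus go unlabelled and be reported as eliminated.

The applicants should substitute Cre-PhoCl-ERT2-ERT2, using the entire Cre sequence with an unblocked N-terminus and a glycine-serine linker of about seven residues between the anchors. Both anchors are then lost at one cleavage. Residual leak would label cells outside the dense regions, so induction should be weak and short, beginning with 2-10 nM doxycycline for 24 hours, followed by washout and prompt illumination. An absence of colonies becomes informative only once illuminated dense regions, left unsplit, show switching clearly above doxycycline-only controls at five to six days.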